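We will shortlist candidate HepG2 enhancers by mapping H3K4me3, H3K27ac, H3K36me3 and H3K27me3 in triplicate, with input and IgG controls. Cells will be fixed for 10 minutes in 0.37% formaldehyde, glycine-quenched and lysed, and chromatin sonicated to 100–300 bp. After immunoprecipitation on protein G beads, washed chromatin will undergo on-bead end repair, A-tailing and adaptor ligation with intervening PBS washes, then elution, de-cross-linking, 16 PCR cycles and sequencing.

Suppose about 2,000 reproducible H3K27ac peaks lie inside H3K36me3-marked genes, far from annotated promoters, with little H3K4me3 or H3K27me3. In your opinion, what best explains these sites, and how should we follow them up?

The fixation stands out, since 0.37% formaldehyde is about a third of the usual 1%. That could cost signal for a loosely bound cofactor, but histones are wrapped in DNA and can be immunoprecipitated with no cross-linking at all. The nucleosomes should survive the on-bead steps, and light fixation would not create reproducible local peaks above input and IgG.

These sites are best explained as active intragenic enhancers. H3K27ac marks active regulatory chromatin, low H3K4me3 argues against unannotated promoters, and scarce H3K27me3 fits an absence of Polycomb repression. The surrounding H3K36me3 reflects transcription of the host genes, where intronic enhancers are common.

I would rank the candidates by H3K27ac strength, accessibility, H3K4me1, short bidirectional transcripts and binding of liver factors such as HNF4A, FOXA2 and CEBPA. Test the best few dozen in reporter assays, and use promoter contact data to nominate targets, which need not be the host genes. Then perturb the strongest by CRISPR interference or small deletions that spare splice sites, measuring host and neighbouring gene expression.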